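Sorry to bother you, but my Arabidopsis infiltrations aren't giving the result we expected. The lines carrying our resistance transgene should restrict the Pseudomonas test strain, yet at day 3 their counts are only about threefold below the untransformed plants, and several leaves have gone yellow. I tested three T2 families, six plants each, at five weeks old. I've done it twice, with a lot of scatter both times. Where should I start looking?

Start with segregation. With a single insertion, a quarter of T2 plants lack the transgene, and one or two of those among six can dominate an average. I'd check in this order:

1. Unless you already selected carriers, genotype each plant and plot its log count by genotype. If carriers are clearly resistant, move to homozygous T3 lines.
2. Expression may be weak or silenced. Check transcript or protein, and screen about ten independent lines if these three are low.
3. The inoculum may be too heavy, which compresses differences and yellows leaves. Use an OD600 of about 0.0002, roughly 100,000 CFU per ml, in 10 mM magnesium chloride. Day 0 counts will show whether delivery is even.
4. The strain may have lost its effector plasmid, if it uses one. Restreak from the freezer on selection.

For the next run, include a known resistant accession and the strain without the effector. If that accession restricts growth well, typically a hundredfold or so, look to your lines. If it also fails, look to the strain or assay.

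Use eight genotyped plants per line, infiltrate three marked leaves of similar age at the same time of day, and pool discs within each plant. Sample at day 2 as well as day 3, because collapsing leaves give erratic counts.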